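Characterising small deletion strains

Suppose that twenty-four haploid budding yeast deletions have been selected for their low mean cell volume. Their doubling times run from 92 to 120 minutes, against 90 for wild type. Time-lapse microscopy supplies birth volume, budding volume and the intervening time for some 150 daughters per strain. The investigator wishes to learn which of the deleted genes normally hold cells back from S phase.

A daughter does not wait until she has made up for slow growth. Her birth size predicts about the same G1 length at any doubling time from 86 to 124 minutes. Since ln(V_bud/V_birth) = μT, with μ the specific growth rate and T the G1 length, a strain doubling in 120 minutes achieves a quarter less log gain than this wild type with perfectly normal timing. Judged by volume, it appears to have lost an inhibitor.

The quantity to compare is therefore T. Exclude births in the final 100 minutes of filming. Take the interval shared by the middle 80% of mutant and wild-type birth volumes, and split it into ten classes of equal width. Subtract the wild-type median T from the mutant median in each, then average. Loss of an inhibitor typically gives around −10 minutes.

For significance, merge rank-sum P values from the classes by Fisher's method, initially requiring P < 0.001 and an effect exceeding wild-type replicate differences. Genuine shortening should also reduce volume gain.

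This reasoning assumes that mutations slow cells as poor nutrients do. Check at least that wild-type timing curves superimpose on carbon sources covering the mutants' growth rates.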